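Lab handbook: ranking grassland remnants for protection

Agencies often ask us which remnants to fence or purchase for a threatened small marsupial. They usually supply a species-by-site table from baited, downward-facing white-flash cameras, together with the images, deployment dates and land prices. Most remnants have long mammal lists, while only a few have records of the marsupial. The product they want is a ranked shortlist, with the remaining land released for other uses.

Each species has its own chance of being recorded by a given device, so a long mammal list cannot validate a zero for the target. These cameras can record other small mammals readily yet pick up Julia Creek dunnarts around a tenth as often per night as box traps. A ranking built on such zeros may release occupied land.

1. Before ranking, find detection data for the same species and setup on occupied land. This matters most, because labs report mixed results and cameras beat traps for many species. If data are lacking, check by running the methods in turn on occupied grids. Remove camera bait during trapping so that it does not compete.

2. Compute each method's rate, p, as independent detections per working trap-night. Require ten minutes between camera events, because one visit produces many photographs.

3. Give each remnant its chance of a detection if occupied, P = 1 − (1 − p)^n, where n is its effort. This shows what its zero is worth. For example, p = 0.001 and n = 300 would give only about 26%.

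4. Recalculate using Poisson confidence limits on the count, and with uncertain identifications added, because a rate based on few events is imprecise. Treat P as optimistic where animals are sparse, patchy or repeatedly caught.

5. Look for interference from other animals before choosing a follow-up method. Abundant rodents can fill box traps and may reverse their advantage.

6. Cost the follow-up using n = ln(1 − C)/ln(1 − p) for the desired probability C and the better method. Divide the effort among sites and sessions, since a single session can miss residents.

7. Print P beside every zero in the shortlist. Put remnants with low P under "inconclusive, resurvey before release". Do not demote them for supposed scarcity, because the data cannot establish that either.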